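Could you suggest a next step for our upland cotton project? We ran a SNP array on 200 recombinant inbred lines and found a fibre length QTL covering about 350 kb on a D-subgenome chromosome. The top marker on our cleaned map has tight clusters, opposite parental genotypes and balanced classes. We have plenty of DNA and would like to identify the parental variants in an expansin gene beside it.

Normally you would sequence with D-specific primers, but that presumes both parents retain the D segment. Your marker could segregate neatly without it, apparently by detecting the A homoeologue.

Check presence first. Sort the unfiltered markers by position and look for consecutive no-calls in one parent and the same half of the lines. Then amplify A and D together from each parent and Sanger sequence across bases that distinguish them. Double peaks support ordinary variant hunting. A-only peaks with a block of no-calls point to a missing D segment, however good the top marker looks.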